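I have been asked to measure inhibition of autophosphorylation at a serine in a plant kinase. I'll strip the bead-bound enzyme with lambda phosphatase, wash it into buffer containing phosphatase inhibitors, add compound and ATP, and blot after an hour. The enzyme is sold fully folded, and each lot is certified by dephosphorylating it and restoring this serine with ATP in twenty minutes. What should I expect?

Phosphatase carryover is the usual fear, but the washes and inhibitors deal with it.

I am erasing a mark and expecting finished protein to rewrite it, which fails if writing requires a passing stage of maturation. DYRK1A behaves that way at Ser97. Stripped enzyme stays blank, as does cold-expressed wild type, probably for lack of an earlier tyrosine phosphorylation. It takes Y319E or Y319D expressed at 6 °C to respond, while the Tyr321 equivalents aggregate.

That difficulty requires a site that the mature enzyme cannot refill, and the lot certificate shows that mine refills it readily. I expect a low baseline, a strong signal with vehicle, and less with effective compounds. I'll use the stripped wild type as planned, subtract the no-ATP signal, and express each result relative to vehicle.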